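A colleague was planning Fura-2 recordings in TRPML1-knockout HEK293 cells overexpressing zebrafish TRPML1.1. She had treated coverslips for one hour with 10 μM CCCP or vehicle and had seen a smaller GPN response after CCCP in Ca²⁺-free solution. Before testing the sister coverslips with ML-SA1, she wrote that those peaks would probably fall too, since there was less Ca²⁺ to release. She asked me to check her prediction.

Her prediction is sound. Reasoning from store content goes wrong when the pretreatment also makes the channel easier to open. That happens with mammalian TRPML1, even when it is overexpressed. Reactive oxygen species generated during CCCP treatment keep it active, so the store can partly drain and the GPN response can shrink while the ML-SA1 peak grows.

These cells, however, carry zebrafish TRPML1.1, which responds to agonists but not to oxidants, and the knockout leaves no human TRPML1 to be sensitized. Release rate scales roughly with channel number times open probability times Ca²⁺ driving force. With no reason to expect a rise in the first two, a lower driving force should give a smaller peak.

She should proceed as planned, applying a submaximal dose of ML-SA1 to the sister coverslips in Ca²⁺-free solution with 1 mM EGTA. She can then subtract the baselines and divide the CCCP peak by the vehicle peak. A ratio below one would fit the ordinary reading that less Ca²⁺ is available for release.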